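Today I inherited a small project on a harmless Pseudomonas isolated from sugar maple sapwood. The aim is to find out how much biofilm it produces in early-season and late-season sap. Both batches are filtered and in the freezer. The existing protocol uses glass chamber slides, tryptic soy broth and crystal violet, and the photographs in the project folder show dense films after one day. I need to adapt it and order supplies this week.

First I must compare bare glass with glass coated in carboxymethyl cellulose–dopamine, a mimic of the vessel wall. Dense films in broth do not guarantee attachment in sap. If I change only the liquid, both batches could look nearly empty, and I would blame nutrition for a surface problem. Coating can give several times the coverage, so it comes ahead of longer incubations.

I will dissolve the conjugate in water at 5, 10 and 20 mg/mL and add 20 µL of 1 M NaOH to each milliliter. The chambers get an overnight soak at 37°C and three rinses, with spares checked by Calcofluor White.

Each surface then receives each sap or broth, starting at OD600 0.1, for 24 hours at 28°C. Growth readings will reveal starvation. Every pairing needs a sterile twin, since the coating itself may hold dye. After staining, I will average the stained fraction over at least ten fields and repeat from fresh cultures.

This approach has little evidence behind it, so I will adopt it only if it separates my cultures from their blanks better than bare glass does.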